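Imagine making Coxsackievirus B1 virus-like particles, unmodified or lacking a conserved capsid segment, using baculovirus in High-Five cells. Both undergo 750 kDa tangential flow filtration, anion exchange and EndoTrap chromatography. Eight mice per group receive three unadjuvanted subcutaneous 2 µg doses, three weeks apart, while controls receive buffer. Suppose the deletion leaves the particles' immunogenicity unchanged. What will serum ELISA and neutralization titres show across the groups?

Let's draw three groups and separate the two readouts. ELISA measures antibodies that bind the coating antigen, while neutralization measures those that block infectious virus. Expecting the two to rise together comes from whole-virion vaccines, and it assumes that the immunogen presents a native surface.

Do our particles have that property? Empty enterovirus capsids lack stabilizing RNA and can expand, changing some epitopes. With poliovirus, this can largely abolish the neutralizing response. We would need nearly all the relevant epitopes to disappear for that outcome here, and coxsackie B particles generally retain enough to elicit neutralizing antibodies. Their repetitive surface and three doses also favour a response without adjuvant.

Next we consider whether baculovirus, DNA or endotoxin could act as a hidden adjuvant. A 750 kDa membrane retains baculovirus along with our particles, but anion exchange reduces baculovirus and DNA, and EndoTrap removes endotoxin. Residues could raise absolute titres, and the buffer group wouldn't reveal that. However, they cannot themselves generate coxsackievirus-specific neutralization, and distorting our comparison would take substantially unequal carryover from the same purification process. We have no reason to expect that.

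So we expect both particle groups to develop strong, comparable ELISA titres that rise with boosting, along with clear neutralizing titres that are similar within mouse-to-mouse variation. Buffer controls should stay at ELISA background and below the neutralization detection limit. An ELISA against the deleted segment alone could distinguish the two vaccines, but their overall titres should look alike.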